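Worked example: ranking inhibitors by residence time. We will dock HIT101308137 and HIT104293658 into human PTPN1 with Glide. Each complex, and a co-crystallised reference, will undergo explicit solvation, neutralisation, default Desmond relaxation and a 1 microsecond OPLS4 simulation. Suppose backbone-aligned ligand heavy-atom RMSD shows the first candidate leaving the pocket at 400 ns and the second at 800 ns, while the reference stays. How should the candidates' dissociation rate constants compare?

Each candidate has left the pocket just once, in one trajectory. Unbinding is a random, thermally driven event, so a different seed for the starting velocities would give a different exit time. For escape over a single main barrier, waiting times are roughly exponential, with a standard deviation as large as the mean.

That scatter overwhelms a twofold gap. Taking reciprocals gives 2.5 × 10^6 s⁻¹ for HIT101308137 and 1.25 × 10^6 s⁻¹ for HIT104293658, but two ligands with identical rate constants would differ at least twofold in about two thirds of such comparisons. The 95% interval for the ratio runs from roughly 0.05 to 80, so either could dissociate faster. The reference staying bound is compatible with slower dissociation, but does nothing to narrow that interval.

These runs therefore cannot rank the candidates' dissociation rate constants. They suggest only that both docked poses are short-lived in this model. Resolving a twofold difference would take a few dozen independently seeded exits per ligand, or measured binding kinetics.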